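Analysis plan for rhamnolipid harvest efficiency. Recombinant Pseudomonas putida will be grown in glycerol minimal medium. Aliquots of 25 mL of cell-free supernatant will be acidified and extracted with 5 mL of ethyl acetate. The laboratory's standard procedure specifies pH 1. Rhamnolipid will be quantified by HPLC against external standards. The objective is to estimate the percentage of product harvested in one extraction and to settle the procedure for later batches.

The customary estimate would subtract the rhamnolipid left in the water from the starting amount. We will not use it, because acidic extraction at this ratio almost empties the water while a third to three quarters of the product fails to appear in the clear solvent.

The primary outcome will be the mass in the clear solvent divided by the starting mass. Every mass will be calculated from HPLC concentration and measured volume.

Triplicate aliquots will be extracted at pH 1 and pH 3. The latter gives less interphase between the liquids, although we still expect to lose a third or more. Tubes will be shaken for 30 minutes at 250 rpm and room temperature, then centrifuged. We will assay the starting supernatant, water, clear solvent and an acetonitrile extract of the retained interphase.

This accounting can show where product went, but not why. A short total will prompt checks of volumes and calibration. If the interphase holds product, we will try re-extraction as an unproven remedy. We will retain pH 1 if it recovers nearly everything, and otherwise adopt the pH with the higher recovery.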